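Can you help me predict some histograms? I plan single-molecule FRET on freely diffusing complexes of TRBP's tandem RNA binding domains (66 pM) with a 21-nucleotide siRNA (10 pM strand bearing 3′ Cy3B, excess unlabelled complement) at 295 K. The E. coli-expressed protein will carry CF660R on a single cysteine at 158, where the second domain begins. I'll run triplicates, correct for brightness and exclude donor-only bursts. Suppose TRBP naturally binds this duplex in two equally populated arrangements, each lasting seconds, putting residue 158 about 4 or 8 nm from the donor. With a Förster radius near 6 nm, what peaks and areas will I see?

Each complex crosses the confocal spot in roughly a millisecond, giving one burst whose transfer efficiency follows E = 1/[1 + (r/R₀)⁶]. Your arrangements last about a thousand times longer, so almost every burst samples just one, and they will not average into a middle peak. With R₀ at 6 nm, 4 nm gives E ≈ 0.92 and 8 nm gives E ≈ 0.15.

At these picomolar concentrations, much of the RNA may be unbound. That costs acquisition time, but free RNA falls among the donor-only bursts, and dilution does not change the ratio between two arrangements of the same 1:1 complex. Identify donor-only bursts by direct acceptor excitation, so that you retain the real low-FRET molecules.

You should therefore see two well-separated peaks, near 0.15 and 0.9, each holding about half the area after brightness correction. Shot noise and dye motion will broaden them, and their heights may differ because their widths do, so compare integrated areas. Your triplicates should scatter around a 50:50 split.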